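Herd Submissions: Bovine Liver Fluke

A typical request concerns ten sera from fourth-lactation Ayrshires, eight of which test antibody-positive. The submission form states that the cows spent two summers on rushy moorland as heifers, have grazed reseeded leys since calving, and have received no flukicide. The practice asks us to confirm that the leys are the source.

The untreated moorland summers matter, because surviving flukes can apparently keep many cows positive for years.

1. Plot numerical antibody levels across age groups, because cutoffs conceal declines.
2. Add faecal tests to gauge live infection. Modest, declining antibodies with scarce eggs suggest persistence. Sustained high levels with strong coproantigen and several shedders suggest reinfection.
3. Retest initially seronegative cows at housing after grazing the leys, because evidence for those patterns is limited. Confirm the source only if they seroconvert with other exposures, including dry-cow grazing, excluded.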